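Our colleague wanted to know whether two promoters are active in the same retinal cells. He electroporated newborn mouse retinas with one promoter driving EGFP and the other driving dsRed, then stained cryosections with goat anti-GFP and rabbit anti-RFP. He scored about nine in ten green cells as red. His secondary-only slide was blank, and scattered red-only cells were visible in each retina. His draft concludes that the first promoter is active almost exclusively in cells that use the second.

The conclusion needs a retina that received only EGFP, stained with all the antibodies and imaged identically. Some rabbit antibodies against RFP also label EGFP, which would make the first promoter's cells seem to be a subset of the second's even if the populations were entirely separate. The blank slide does not test primary antibody specificity, and red-only cells are expected under either explanation.

He should inspect both faint and bright green cells in that control. If they are red, he should leave out the anti-RFP primary. Signal that vanishes implicates it, while signal that persists suggests bleed-through, autofluorescence or secondary binding. A cross-reacting primary should be replaced, and he should recount only once EGFP-only cells score red-negative and a dsRed-only control remains detectable. Native dsRed in spare sections offers another route, although it can miss weak expression.

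Many anti-RFP antibodies are specific, and how strongly this problem affects sections is not established. His result may hold, but the present slides cannot show that the promoters share cells.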